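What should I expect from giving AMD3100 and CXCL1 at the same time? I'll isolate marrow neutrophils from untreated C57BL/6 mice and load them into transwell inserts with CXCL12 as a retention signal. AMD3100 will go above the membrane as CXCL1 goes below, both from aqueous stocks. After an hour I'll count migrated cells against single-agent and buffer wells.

Solvent toxicity is the familiar worry with inhibitors, but your stocks are aqueous. Simultaneous exposure also catches my eye, since agents that are safe individually can be harmful jointly. Injected together, AMD3100 at 5 mg/kg and intravenous CXCL1 at 40 µg/kg can rapidly kill mice. The cause is unknown and reports conflict, so in animals you would give AMD3100 20 minutes earlier and check tolerance in a pilot.

That outcome requires a living recipient, though, and your donors never receive either agent. Add both together as planned. Expect CXCL1 to increase migration over buffer, with AMD3100 adding to it insofar as CXCL12 was holding cells back, and read the size of that gain from your single-agent wells.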